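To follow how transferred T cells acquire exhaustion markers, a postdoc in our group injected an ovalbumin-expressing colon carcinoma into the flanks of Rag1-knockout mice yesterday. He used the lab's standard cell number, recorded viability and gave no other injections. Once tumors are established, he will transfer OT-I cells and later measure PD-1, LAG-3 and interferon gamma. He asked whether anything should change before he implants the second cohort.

His implantation procedure is appropriate, and he should repeat it for the second cohort.

Strongly antigenic grafts run into trouble in immunocompetent hosts, whose CD8 cells can slow or eliminate them soon after injection. In that setting, a single 200 µg intraperitoneal dose of anti-CD8 on the day of inoculation can let tumors establish, and endogenous CD8 cells repopulate them in roughly three weeks.

These recipients are Rag1 knockouts, which have no mature T or B cells. There is no host CD8 response to threaten the graft and therefore no reason to deplete. Antibody lingering in the circulation could even remove the OT-I cells he intends to study.

He should monitor growth as usual, allocate mice to groups by tumor size and transfer equal numbers of OT-I cells. Harvest times should match across cohorts and stay within humane endpoints. Counting transferred cells per gram will describe infiltration, and his interferon gamma assay is worth keeping, since PD-1 and LAG-3 expression does not by itself show that the cells have stopped working.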